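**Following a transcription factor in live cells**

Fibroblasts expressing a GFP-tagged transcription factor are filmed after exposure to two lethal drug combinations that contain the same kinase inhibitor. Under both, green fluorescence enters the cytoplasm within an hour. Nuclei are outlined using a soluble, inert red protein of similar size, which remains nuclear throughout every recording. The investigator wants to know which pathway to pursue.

Cytoplasmic signal can mislead when dying cells release nuclear proteins indiscriminately. Here, however, a soluble protein of comparable size stays inside the same nuclei under both combinations, so general leakage does not explain the shift. The ordinary reading holds: the factor moves selectively relative to the marker, and the shared inhibitor is the sensible lead.

Proceed by measuring background-subtracted cytoplasmic fluorescence as a fraction of the cell's total and comparing it with untreated cells. Then apply each drug alone and confirm the implicated kinase genetically.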